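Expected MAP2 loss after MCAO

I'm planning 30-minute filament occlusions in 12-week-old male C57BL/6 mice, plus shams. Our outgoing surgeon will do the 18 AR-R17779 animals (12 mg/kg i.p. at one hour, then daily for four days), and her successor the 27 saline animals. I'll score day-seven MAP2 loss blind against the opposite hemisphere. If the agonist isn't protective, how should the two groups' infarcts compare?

Your comparison changes two things at once: every agonist animal has one surgeon and every saline animal has the other. Filament depth, seating, anaesthesia time and temperature control all affect the injury. Thirty minutes is a particularly sensitive duration, since modest differences in residual flow can separate a small striatal lesion from one extending into cortex. Operator differences of roughly tens of percent in lesion size are plausible, as large as the protection you might hope for.

Normalising to the opposite hemisphere corrects for brain size and staining, but that hemisphere was never occluded, so differences in occlusion don't cancel. Blind scoring and shams can't remove them either. Surgeon-related deaths could also change which lesions reach day seven.

So you can't expect matching infarcts even with an inactive drug. The groups will differ by whatever separates the surgeons. If the successor occludes less consistently, saline lesions may be smaller and more variable, making the agonist look harmful. If she causes more injury, it will look protective. The direction can't be predicted, and no analysis can separate the two effects. Have each surgeon operate on both groups, randomised with allocation concealed, using common Doppler criteria, and compare treatments within surgeon. If they can't overlap, have one do both groups.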